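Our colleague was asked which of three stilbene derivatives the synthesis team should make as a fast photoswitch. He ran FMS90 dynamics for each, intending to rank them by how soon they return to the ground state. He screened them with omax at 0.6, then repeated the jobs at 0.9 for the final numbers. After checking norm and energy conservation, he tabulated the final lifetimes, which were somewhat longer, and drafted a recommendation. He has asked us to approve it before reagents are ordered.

The customary way to finish a calculation is to push a threshold further and trust the last result, but omax does not converge that way. It sets the most a back-propagated child may overlap the existing basis, and it also sets the least that child must overlap its parent at the spawning point. By moving to 0.9, he demanded near copies of the parent and probably lost routes to the ground state. His conservation checks cannot detect functions that were never added.

The loss need not be equal across the three compounds, so the ranking itself is in doubt. We ask for these revisions before anything is ordered.

1. Rebuild the table from the 0.6 runs, which lie within the recommended range of 0.4–0.6. The longer lifetimes are probably artifacts and should not serve as error limits. A very low value such as 0.1 is no remedy, because useful children then fail as redundant.
2. Add runs at 0.4 and 0.5, reusing each compound's initial conditions. Should the populations shift, compare the numbers of accepted spawns and establish which overlap test caused the refusals. Separating the tests in the source code would help, if that is practical.
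3. Justify csthresh for each derivative, as a poor choice can outweigh the omax effect. Inspect coupling magnitudes along a few low-threshold trajectories and make spawning begin where each peak starts to rise. Lowering this threshold is a valid convergence check.
4. Confirm that poptospawn is no greater than 0.01 and that the Gaussian widths are the standard optimized ones. Default values should suffice for the time step, regularization and overlap screening.

We would support a candidate whose lead survives these checks. The write-up should acknowledge that the omax range is a rule of thumb with a narrow evidence base, and that a stable ranking can still be inaccurate. An exact quantum calculation on a small model would be a useful benchmark if affordable.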